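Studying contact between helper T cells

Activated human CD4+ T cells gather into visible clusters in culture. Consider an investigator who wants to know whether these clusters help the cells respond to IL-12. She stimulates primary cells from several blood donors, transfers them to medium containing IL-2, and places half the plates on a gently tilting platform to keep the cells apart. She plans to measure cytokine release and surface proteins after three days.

Measure the activation baseline of untreated cells in both moving and static plates before assigning any difference to contact. Gentle agitation can lower surface CD25 and ICAM-1 even after activation and with IL-2 present, so a decline in both is the best starting prediction. Any outcome that rises with activation may then appear more directly dependent on contact than it is.

One untested explanation is that clusters sustain activation. The cells adhere through ICAM-1 and LFA-1 and pass IL-2 locally, and the medium may not replace those signals.

Begin with a single activated pool per donor, divided into identical plates at equal density and volume. If agitation demands wider wells, provide a static control in that format. Include untreated and IL-12-treated wells under each condition.

Stain at the time of division, at roughly 48 hours and on the assay day. Report fluorescence intensity for all live single cells together with the positive fraction, which can stay constant while expression falls. Normal proliferation and stability of other markers are no substitute.

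For each donor and marker, the baseline shift in untreated cells is

d = log2(agitated intensity / static intensity).

A value of −1 would mean a halving. No typical size is known, so donor numbers should follow from the mean and spread in a pilot. Obtain the treatment response as log2(treated / untreated) within each condition, then compare responses within donors. Using a static control for agitated cells could mask a real increase.

Finally, establish that clustering decreased while viability held. Where the markers fall, interpret other differences as combined effects of agitation, contact and activation, and test contact independently, for example by LFA-1 blockade in static wells.

The prediction rests on little evidence, and laboratories report mixed results. Verify it with your own equipment, and do not assume that it covers resting cells, transformed lines or brief agitation.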